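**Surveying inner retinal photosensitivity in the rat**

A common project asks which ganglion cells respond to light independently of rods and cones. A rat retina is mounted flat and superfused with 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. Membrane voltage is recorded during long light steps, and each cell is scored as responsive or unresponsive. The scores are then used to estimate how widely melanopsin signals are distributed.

Add the GluK1 kainate antagonist ACET, at 1 μM, before scoring any cell. In mouse retina, the three standard drugs can spare some OFF signaling, probably at the synapse between cones and OFF bipolar cells. The resulting sustained hyperpolarization and offset burst would inflate the count. Findings vary among laboratories, and their extension to rat must be checked by recording voltage, since population spiking can conceal the leak.

Record first without drugs, then add L-AP4, then D-AP5 with DNQX, and lastly ACET. At each stage, present 15-second steps covering roughly 11 to 13.5 log photons/cm²/s. Compare the lower voltage envelope over the final five seconds with baseline, and inspect offset separately. Time-matched recordings without ACET control for slow drug entry.

A hyperpolarization that depends little on intensity and is largely removed by ACET indicates leakage. Score a cell as melanopsin-driven when a slow depolarization survives ACET, increases with brightness and outlasts the stimulus by many seconds.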